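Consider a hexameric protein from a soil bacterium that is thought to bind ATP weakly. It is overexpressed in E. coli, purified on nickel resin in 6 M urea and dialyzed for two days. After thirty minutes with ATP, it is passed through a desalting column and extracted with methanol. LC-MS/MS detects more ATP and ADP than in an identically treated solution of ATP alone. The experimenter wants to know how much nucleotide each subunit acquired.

Some of that nucleotide may have come from E. coli, since denaturation and dialysis do not guarantee an empty protein. A protein-free blank cannot detect it. Process the same batch without ATP, together with buffer alone, and calculate for each nucleotide, in moles:

Net gain = (protein with ATP − ATP alone)/monomer − (protein without ATP − buffer)/monomer.

Use each sample's own recovered monomer. Report both terms and their difference, accepting uptake only beyond replicate uncertainty. The background is probably slight, mattering most at low occupancy, but evidence is limited, so measure every preparation.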